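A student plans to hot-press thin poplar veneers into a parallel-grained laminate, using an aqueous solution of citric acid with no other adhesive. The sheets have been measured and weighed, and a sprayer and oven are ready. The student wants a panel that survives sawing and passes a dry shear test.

**1. Which surfaces should receive the solution, and why?**

Only one face in each joint should receive it, and its partner stays untreated. Treating both, as with many glues, risks extensive separation. The acid esterifies hydroxyl groups in lignin and carbohydrates, so bonding depends on closely touching wood. A second coating might hinder contact, add steam or damage the wood, but none of these explanations is established.

**2. How should the panel be made?**

Multiply the face area in square metres by 134 to get the grams of 50% solution. Spray that onto the upper side of every ply except the topmost. Dry at 60 °C for six hours and assemble without turning anything over. At 180 °C, hold 1.5 MPa for 5 minutes and 3.0 MPa for 10, followed by 2.5 minutes each at 1.5 and 0.5 MPa.

**3. Would half the dose on each face work?**

That is unknown, because double coating changes both quantity and placement. The student can find out by comparing replicate single-coated, split-dose and double-dose panels under identical drying and pressing.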